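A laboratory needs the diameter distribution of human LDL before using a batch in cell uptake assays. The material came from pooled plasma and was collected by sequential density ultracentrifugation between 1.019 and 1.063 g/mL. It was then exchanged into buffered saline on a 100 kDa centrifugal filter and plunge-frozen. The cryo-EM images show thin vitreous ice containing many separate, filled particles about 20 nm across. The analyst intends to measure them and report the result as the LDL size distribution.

The analyst should go ahead. LDL becomes hard to see when whole plasma is merely concentrated or washed on a 100 kDa filter. The retained immunoglobulins, fibrinogen and residual albumin then overlap it in projection, so candidates can only be called putative. This batch, however, was isolated by density before it reached the filter. Flotation had already separated it from the bulk plasma protein, and the filter served only to change the buffer. LDL is detectable in such purified material.

The usual procedure therefore applies. Collect aligned movies from thin ice across several grid squares, and confirm the pixel calibration. Select intact, separate particles by a consistent rule, leaving out ice contaminants and anything touching the carbon edge. Measure their diameters, and check any automated measurements against a manually annotated subset. Report the histogram, median, spread and number measured as describing the isolated LDL. Do not convert the counts to a concentration, since particles can adhere to carbon. No further cleanup is needed, and a 35 nm size exclusion column would only deplete the particles of interest.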